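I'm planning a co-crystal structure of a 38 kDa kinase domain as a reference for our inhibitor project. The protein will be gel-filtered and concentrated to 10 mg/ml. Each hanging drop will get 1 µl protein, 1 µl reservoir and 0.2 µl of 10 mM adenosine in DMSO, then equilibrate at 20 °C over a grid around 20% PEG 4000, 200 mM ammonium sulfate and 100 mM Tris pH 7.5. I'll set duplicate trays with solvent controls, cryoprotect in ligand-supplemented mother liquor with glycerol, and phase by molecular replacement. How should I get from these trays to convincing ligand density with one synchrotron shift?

Your drops start at about 0.9 mM adenosine and 0.12 mM protein, so ligand depletion is not a concern. A dissociation constant of 100 µM would give nearly 90% occupancy. Millimolar affinity would leave weak density, and I can't tell where your kinase falls, but the concentration is a sensible starting point. Supplementing the cryoprotectant already guards against washout. The 9% DMSO could affect nucleation or drop equilibration, though you will see that in the trays before spending any beam time.

The more important question is whether density in the pocket would really be adenosine. Sulfate often occupies phosphate sites, and glycerol, DMSO or water can sit near the hinge. At about 2.5 Å or better, however, these are unlikely to resemble a flat purine joined continuously to a ribose. Nucleotide carried through purification would be a better mimic, especially as adenosine beside a sulfate can look like AMP. Gel filtration usually removes it, and any that survived would also appear in your solvent-control crystals. Model bias is little threat when the search model contains no ligand and the pocket stays empty during initial refinement.

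Go ahead as planned. Take a dozen or so of the best co-crystals and a few solvent controls, with the controls cryoprotected without adenosine. Rank them by diffraction early in the shift, then collect complete datasets from the best three or four and at least one control, processing as you go. After molecular replacement, refine the protein and save the difference map before building any ligand. You are looking for connected density near 3 sigma covering base and sugar, with sensible hinge hydrogen bonds, that recurs across co-crystals and is absent from the control. If adenosine then refines with B factors near those of its neighbours and little residual density, you have your reference structure.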